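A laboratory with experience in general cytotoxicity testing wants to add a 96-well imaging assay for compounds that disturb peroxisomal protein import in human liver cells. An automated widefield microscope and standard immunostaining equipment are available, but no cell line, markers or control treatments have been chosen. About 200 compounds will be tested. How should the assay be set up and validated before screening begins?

I would use Huh-7 cells, which image better than clumpy HepG2, with a stable, doxycycline-inducible GFP-PTS1 reporter. Inducing after compound addition reveals new import, which existing peroxisomal protein would otherwise mask. Choose low expressers, since excess reporter saturates import.

Before making the line, check that both catalase (PTS1) and peroxisomal thiolase (PTS2) stain as puncta in untreated cells, with HepG2 as a reference. Avoid the SV40 large T-immortalized IHH line unless your stock passes this check. It lacks the receptor PEX7, so PTS2 import fails even though catalase looks normal.

Start with 5,000 cells per well in black, clear-bottom plates. The next day, add compounds, induce two hours later and fix at 24 hours in 4% formaldehyde. Stain for PMP70 and nuclei, then image at least 200 cells per well at 40x. Measure GFP inside the PMP70 mask relative to nearby cytosol, alongside total GFP, peroxisome number and cell count.

Use PEX5 siRNA, given 72 hours before induction, as the positive control, with nontargeting siRNA and 0.1% DMSO as negatives. Include cycloheximide and a familiar cytotoxicant to check that reduced expression and dying cells are not scored as hits. Validate on three separate days, checking edge effects and aiming for a Z′ of about 0.5 or better.

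Screen at 1, 10 and 30 µM in two independent runs. Confirm hits with full concentration curves and endogenous catalase staining, adding a PTS2 reporter to test pathway specificity.

If making a line is impractical, catalase and PMP70 staining alone is workable, but needs around 72 hours of exposure and may miss weak inhibitors.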